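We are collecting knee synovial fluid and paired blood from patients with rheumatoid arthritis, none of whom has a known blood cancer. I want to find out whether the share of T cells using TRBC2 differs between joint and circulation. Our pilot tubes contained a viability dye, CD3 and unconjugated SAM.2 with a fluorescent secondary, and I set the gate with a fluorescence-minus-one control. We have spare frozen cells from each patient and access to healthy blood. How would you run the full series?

The most important change is to stain TRBC1 and TRBC2 together and validate that pair before thawing patient cells.

Anti-TRBC2 reagents are not interchangeable. With indirect SAM.2 staining, the loss can range from slight to over a third of the true positives. It varies between donors and can pass for biology. Your control defines background but cannot reveal positives hidden within it.

1. Build a panel with anti-TRBC2, directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and a viability dye. Make sure any secondary binds only its intended primary, and that JOVI.1 stays equally bright with the other antibodies present.
2. Stain several healthy donors and gate live, single CD3+TCRγδ− lymphocytes.
3. Require two distinct clusters, roughly 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should be within a few points of each other.
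4. If TRBC1 resolves well but double negatives are plentiful, try another reagent, such as JX1.1 or KFNM, and repeat the check. Laboratories have had mixed results with these stains, so let separation in your own tubes decide.
5. Run each patient's fluid and blood together with the accepted panel. Calculate 100 × TRBC2+ αβ T cells / all αβ T cells, then take the difference within each pair.
6. Report double negatives separately and keep them in the denominator. Rescaling to the two single-positive populations leaves the bias from missed cells. If the excess occurs only in fluid, inspect CD3 intensity for signs of receptor loss.

Do not substitute the TRBC1-negative fraction for a working TRBC2 stain here. That fallback is for healthy cells with two clean peaks. Recently activated cells in an inflamed joint may have lost surface receptor, and TRBC1 alone can show spurious dim subsets even in patients without T cell cancer.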